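Dear colleague,

Two layers can seem firmly united until something pulls on one of them. Makers of medicated patches meet this when they cure silicone adhesive separately and press it onto an acrylic drug layer. On peeling, the silicone can stay behind. Cured directly on the acrylic, it holds, probably because it wets the surface before setting. How the contact was made matters, though only a load reveals it. Now consider your proposal.

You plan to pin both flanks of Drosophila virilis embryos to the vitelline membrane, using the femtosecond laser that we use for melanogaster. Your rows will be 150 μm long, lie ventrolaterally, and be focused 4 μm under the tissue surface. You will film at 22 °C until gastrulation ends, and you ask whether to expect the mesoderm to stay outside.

Your two layers are epithelium and membrane, and the mesoderm does the peeling. I suspect you will see a stall, followed by detachment and belated invagination. You might then announce that virilis needs no lateral movement, when you had only stopped preventing it.

The patch can't tell us where to aim, but experience with melanogaster can guide us. There, a focus 2–5 μm into the tissue produces a temporary restraint, and a focus right at the interface holds throughout invagination, presumably by fusing the layers. Your species needs its own calibration, so try both depths, starting near 200 mW at the back aperture and 40 ms. Track each flank by kymograph until untreated siblings have finished invaginating, and onward for as long as you score. Adopt the depth that holds, probably the interface, and judge the mesoderm only while both rows remain still.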